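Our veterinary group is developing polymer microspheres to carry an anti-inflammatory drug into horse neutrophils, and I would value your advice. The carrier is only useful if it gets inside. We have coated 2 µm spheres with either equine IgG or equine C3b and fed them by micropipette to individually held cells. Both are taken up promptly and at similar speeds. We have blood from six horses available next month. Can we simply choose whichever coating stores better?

A sphere can bind to a neutrophil without entering it, and only spheres that have entered are shielded from a quencher in the medium. That lets you measure entry after free mixing, which your feeding experiment cannot predict. Pipette delivery can make C3b match IgG even when bound C3b particles are internalized less efficiently in suspension. I cannot assume the same order for horse cells and your polymer, so measure it before choosing.

First, make drug-free spheres covalently tagged with an Atto647 oligonucleotide, adding FITC to report overall association. Give them equal densities of the two opsonins, and keep some uncoated.

Next, shake around ten spheres per cell in serum-free medium at 37°C. Try 10–25 minutes and a series of coating densities, then work below the plateau, where differences remain visible.

Stop the reaction on ice and halve each sample. One half receives the complementary oligonucleotide with BlackBerry Quencher at a final 1 µM, and its partner receives buffer. Fix them after ten more minutes on ice.

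By flow cytometry, acquire neutrophils and loose spheres in the same run, gated apart. For loose spheres, divide quenched by unquenched fluorescence to get r. If it is not close to zero, sort out the quenching first. For all neutrophils, take background-subtracted Atto647 means with quencher (Q) and without (U).

Your deciding number is the internalized fraction, (Q/U − r)/(1 − r), compared within each horse. It assumes that entry does not change the dye's brightness. Do not substitute the proportion of glowing cells, because one internal sphere is enough to keep a cell glowing.

Finally, verify location by confocal imaging. For separate support, allow cells 30 minutes on density-matched coated coverslips, and tally sticking and spreading individually, including nonresponders.

If the coatings still tie below the plateau, storage is a sensible tiebreaker. Your existing data describe how fast a sphere is drawn in once a cell commits.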